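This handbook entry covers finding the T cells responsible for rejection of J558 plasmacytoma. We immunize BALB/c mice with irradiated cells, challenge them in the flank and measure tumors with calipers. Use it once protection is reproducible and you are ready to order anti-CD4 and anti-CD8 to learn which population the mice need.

1. Stain the challenge stock with both depleting clones before booking mice. Even plasma cell tumors may carry T cell markers, letting antibody suppress growth and mask lost immunity.
2. Include viability dye, Fc block, isotypes and splenocytes to expose false signals or failed staining.
3. Repeat on untreated tumors, excluding host lymphocytes, because expression can shift in vivo.
4. If both samples are negative, deplete normally. Otherwise, knock the target out of the tumor, since earlier dosing can leave antibody behind.
5. Confirm that the knockout retains growth and vaccine protection and escapes direct antibody action, so that depletion tests only the host.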